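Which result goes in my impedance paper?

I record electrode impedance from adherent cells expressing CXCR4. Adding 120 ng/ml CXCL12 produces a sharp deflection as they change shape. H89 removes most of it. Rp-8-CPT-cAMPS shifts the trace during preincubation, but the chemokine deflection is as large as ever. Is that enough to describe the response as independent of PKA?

**Best answer:** Rerun the plate with CXCL12 diluted to 30 and 40 ng/ml, at the same antagonist concentration, before making that claim.

The preincubation shift hints that your Rp compound is active at basal cAMP. Because it competes with cAMP, its potency follows roughly IC50 = Ki × (1 + [cAMP]/Ka), where Ki is the inhibition constant and Ka is the half-activating cAMP concentration. Strong stimulation can therefore defeat it while sparing H89, an ATP competitor. This applies whether you detect the response with electrodes or a camera.

Here is the whole workflow.

1. Include the original dose in your dilution series, and choose a lower one that still gives a solid vehicle deflection. This comparison matters most. Titrate immobilized chemokine independently if you use it.

2. Pair each pretreatment with wells receiving buffer instead of chemokine, and compare the differences. Verify shape in parallel images at around five minutes, using roundness = 4 × area/(π × major axis²).

3. Follow cAMP and PKA with biosensors, taking a frame every ten seconds after ligand addition. Although CXCR4 signals through Gi, CXCL12 causes a fast, modest cAMP rise in CEM T cells that depends partly on calcium. Preload 20 µM BAPTA-AM for 30 minutes to test that in yours. Forskolin's large, lasting increase won't reproduce this signal.

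4. At 120 ng/ml, test cells pretreated for an hour with 20 µM cell-permeant Ht31 or its inactive counterpart. Ht31 dislodges anchored type II PKA without competing against cAMP.

Early PKA activation, antagonism at weaker stimulation and a matching Ht31 result together support a PKA contribution. Publish both CXCL12 doses, and leave the question open until those checks are done.

Be aware that competition is inferred, largely from drug experiments in a single line. See whether your PKA sensor still switches on at high CXCL12 despite the antagonist. A full deflection with PKA demonstrably off would justify pursuing H89's other targets.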